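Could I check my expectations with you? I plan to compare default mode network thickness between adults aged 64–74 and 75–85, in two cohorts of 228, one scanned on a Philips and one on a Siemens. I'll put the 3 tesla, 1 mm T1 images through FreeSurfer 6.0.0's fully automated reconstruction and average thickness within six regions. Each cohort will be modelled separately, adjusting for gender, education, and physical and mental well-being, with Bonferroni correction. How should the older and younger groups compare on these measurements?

I'd expect the older group to have thinner cortex in both cohorts, by very roughly 0.05 mm, or a few percent at most. Could poorer scans in older people produce that? Movement tends to lower FreeSurfer's estimates, and fading grey–white contrast can shift the boundary. But to create or erase a decade's thinning, those errors would have to differ substantially between two groups who are both elderly. With 1 mm scans averaged over large regions, they're more likely to nudge the size of the gap, and separate models keep scanner offsets out. So expect modestly lower thickness at 75–85, with plenty of individual overlap, though not every region need survive Bonferroni correction.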